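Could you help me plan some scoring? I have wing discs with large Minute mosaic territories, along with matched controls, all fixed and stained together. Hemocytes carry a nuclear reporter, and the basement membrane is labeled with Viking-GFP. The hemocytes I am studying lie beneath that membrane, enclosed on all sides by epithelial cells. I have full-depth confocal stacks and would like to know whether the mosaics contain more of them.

Count the enclosed hemocytes directly in your existing stacks, with the genotypes hidden. Use orthogonal views to confirm each cell's position, and follow each nucleus through adjacent slices so that you score it only once.

Washing would need attention if you were scoring cells on the outside of the disc. There, loose cells swamp unwashed samples, about three or four gentle 10-minute washes can expose a difference in grip, and forceful washes erase it. Not every lab sees that pattern, so test it with a wash series if you ever add surface counts. Your cells are fixed within the tissue, where moving buffer cannot sweep them off, and your usual protocol can stand.

Check that the reporter is visible at all depths in both groups. Record tissue volume as well, since larger discs may hold more cells. Then compare counts per disc and per unit volume, treating larvae as the independent units. Report the effect with its confidence interval, and describe the outcome as embedded hemocytes.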